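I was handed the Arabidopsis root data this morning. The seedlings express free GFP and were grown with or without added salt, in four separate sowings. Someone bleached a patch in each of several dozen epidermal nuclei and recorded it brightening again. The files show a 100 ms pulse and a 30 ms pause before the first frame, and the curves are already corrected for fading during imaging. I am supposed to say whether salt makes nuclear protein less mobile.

Above all, I need to see whether one component, simulated with the real timing, leaves a repeatable misfit in either treatment. Simply comparing two formula-derived coefficients could fool me. Sluggish molecules sit in the beam and get overbleached, so even a few percent can pull D down while everything else moves at its usual speed. Labs differ over whether free GFP has such a population, so I cannot assume either answer for roots.

I'll use each measured nuclear outline as a reflecting boundary and solve ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ. The fast and slow pools begin evenly spread at 1 − f and f. I'll run the bleach for 100 ms, allow 30 ms of diffusion, and adjust the bleaching rate k until the first frame matches. Then I'll add the pools over the measured patch and copy the data's normalisation. Fading is already corrected, so it stays out.

My first least-squares pass will hold f at zero. The second will free both coefficients and f, from guesses of 50 µm²/s, 1 µm²/s and 0.05, then from other guesses. I must keep the late frames, since slow recovery could take fifty times longer.

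Next I'll average residuals over nuclei and study the beginning. The extra pool stays only where it removes a mismatch that recurs between sowings. If its coefficient wanders, I'll share it among nuclei and see whether my answer survives fixing it at 0.5 and at 1 µm²/s.

Salt then gets two comparisons, one for fast D and one for f across the whole nucleus before bleaching, with intervals from resampling sowings.

If I can get correlation spectroscopy time, I'll compare one- and two-component residuals there too. A recovery coefficient two or three times lower would make me doubt my model. Finally, I'll note that a clean fit could hide a small pool, and that anomalous diffusion or photophysics could imitate one.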